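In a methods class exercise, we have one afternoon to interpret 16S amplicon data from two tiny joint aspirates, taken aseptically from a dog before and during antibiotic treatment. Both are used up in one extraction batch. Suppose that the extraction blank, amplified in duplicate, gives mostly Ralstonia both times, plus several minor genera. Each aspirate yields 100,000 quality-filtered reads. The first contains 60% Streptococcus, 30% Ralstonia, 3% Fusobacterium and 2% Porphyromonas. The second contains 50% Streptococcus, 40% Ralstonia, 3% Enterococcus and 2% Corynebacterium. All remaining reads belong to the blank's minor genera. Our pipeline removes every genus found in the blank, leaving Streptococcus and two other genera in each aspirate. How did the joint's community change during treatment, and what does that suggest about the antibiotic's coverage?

After filtering, it looks as though Streptococcus held steady at just over 90%, two anaerobes disappeared, and Enterococcus and Corynebacterium moved in. That invites a story about good anaerobic coverage with Gram-positive gaps, but the story requires the surviving genera to have come from the joint.

Could the differences be read-sampling noise? Hardly, since 2% represents 2,000 reads. A difference between extraction batches is also excluded. However, Ralstonia, the blank's main contaminant, supplies 30–40% of the reads, so these samples held little more bacterial DNA than the reagents did. Each of the four minor genera is at most a tenth as abundant as that contaminant, and its thousands of reads could descend from a handful of molecules.

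Blank subtraction works when contaminants are plentiful enough to turn up in every tube. Rare ones land in some tubes and miss others by chance. Your duplicate amplifications sample just one blank extraction, so their agreement does not show what other tubes would have received. Sporadic contamination would produce just this pattern, with a shared dominant contaminant and different minor genera in each sample. These four can infect joints, but they are also familiar mouth, gut or skin organisms, and aseptic collection does not exclude stray DNA. Even real residents this scarce could appear or vanish by chance.

Streptococcus is more credible because it dominates both aspirates and is absent from the blank. Its ratio to Ralstonia falls from 2 to 1.25, but reading that as a decline in load assumes equal contamination, sample volume and recovery. DNA also outlasts killed bacteria, so persistence does not demonstrate resistance.

With no aspirate left and one afternoon, I would report that Streptococcus DNA dominates at both times, consistent with a streptococcal infection, and that no community change has been demonstrated. The apparent turnover is probably sporadic background, although its origin cannot be proved. I am confident that these data support no conclusion about the antibiotic's coverage.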